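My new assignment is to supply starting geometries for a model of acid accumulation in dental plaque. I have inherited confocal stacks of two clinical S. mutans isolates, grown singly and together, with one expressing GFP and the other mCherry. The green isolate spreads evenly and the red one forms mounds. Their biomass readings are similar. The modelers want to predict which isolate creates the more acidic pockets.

I need both isolates made with both reporters and imaged singly before I export any geometry. Those mounds will drive the predicted acid pockets, and an mCherry construct can produce clumping in just one isolate. Similar biomass tells me nothing about shape.

The evidence is slim, so the mounds may well be real. I will counterstain all four strains and their unlabeled parents, then compare architecture across replicates. If both original strains match their parents, the stacks stay. Otherwise, I will request new mixtures of strains that do match.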